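## Iberdomide dose decides whether washout works

When you set up reversible super-degron knockdown in mouse cells, it is natural to use 1 μM iberdomide to compensate for poorly responsive mouse cereblon (CRBN), and to expect steady recovery after washout. But after washout of 0.1 or 1 μM, the signal from tagged EGFP rises at 3 h and falls again at 6 h. A second wash 2 h after the first does not prevent this relapse, though the evidence on extra washing is anecdotal.

Use about 10 nM when tagged EGFP must recover. Even with wild-type CRBN, this dose depletes almost as fast as 1 μM, with a half-life of roughly 20–40 minutes, and leaves about 10–15% of the signal. After washout, the signal returns to about 70% of its starting level within 3 h and is still around that level at 24 h. Plan for partial recovery.

One guess is that drug left behind or released from cells restarts degradation after high doses. The low dose avoids the relapse whatever the cause.

## Choosing a dose for your tagged protein

This behavior holds for stably expressed, C-terminally tagged EGFP in mouse embryonic stem cells, NIH/3T3 and EL4 cells with wild-type CRBN. Washout behavior isn't established for other targets, N-terminal tags, other thalidomide analogs, human or CRBN-humanized cells, or animals, so don't assume steady recovery there.

When recovery isn't needed, 1 μM is still suitable and leaves about 5–10% of the EGFP signal. The usual concern about mouse CRBN is also right for some targets. Tagged PD-1 is barely degraded with wild-type CRBN and needs the humanized I391V form.

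For a new line or target, treat with vehicle, 10 nM and 1 μM iberdomide for 6 h, then wash all samples identically. Measure the target and a reference such as mCherry separately at 0, 3, 6 and 24 h after washout, because a 3 h reading alone misses the relapse.

If 10 nM relapses, try 1 and 3 nM. If it depletes too little while 1 μM depletes well, carry 30 and 100 nM through washout. The benefit of this titration isn't established, but the aim is to find the lowest dose that depletes enough without relapse.

If neither 10 nM nor 1 μM depletes the target, try humanized CRBN. If both deplete it and allow lasting recovery, choose by depth of depletion. If 10 nM depletes enough and is the only dose that allows lasting recovery, use 10 nM.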